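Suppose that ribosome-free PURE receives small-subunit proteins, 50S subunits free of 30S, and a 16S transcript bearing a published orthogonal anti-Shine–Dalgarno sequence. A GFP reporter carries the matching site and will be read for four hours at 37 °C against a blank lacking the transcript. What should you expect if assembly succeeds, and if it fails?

Model answer: The assay credits a product to one kind of producer, which misleads when a second kind can also make it. In mixtures containing native 30S, those subunits can read an orthogonal reporter and imitate assembly. Such leak differs between labs, from undetectable to about 10% of normal expression, so those mixtures need a local test, with complementation of the standard site and its 16S partner as one possible remedy.

Here, however, there are no native small subunits, and 50S cannot translate alone. Every working 30S must contain the supplied transcript. Run the published pair as planned, expecting fluorescence above the blank if enough active subunits form, and blank-level readings if none do.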